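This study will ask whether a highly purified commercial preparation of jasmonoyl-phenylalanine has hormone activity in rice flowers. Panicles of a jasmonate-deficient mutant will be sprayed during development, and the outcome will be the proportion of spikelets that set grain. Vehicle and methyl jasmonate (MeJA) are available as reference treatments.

The design will also include the active hormone, jasmonoyl-isoleucine (JA-Ile), matched to the candidate in route, vehicle, dose and schedule. MeJA alone is insufficient, because it reliably rescues Arabidopsis aos while sprayed homemade JA-Ile essentially fails, despite being present in the flowers. Whether this carries over to rice or highly purified material is not established, so grain set with JA-Ile will be examined first, against separately housed MeJA plants. A negative candidate result will be interpreted if JA-Ile reproducibly rescues and will otherwise be classified as inconclusive.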